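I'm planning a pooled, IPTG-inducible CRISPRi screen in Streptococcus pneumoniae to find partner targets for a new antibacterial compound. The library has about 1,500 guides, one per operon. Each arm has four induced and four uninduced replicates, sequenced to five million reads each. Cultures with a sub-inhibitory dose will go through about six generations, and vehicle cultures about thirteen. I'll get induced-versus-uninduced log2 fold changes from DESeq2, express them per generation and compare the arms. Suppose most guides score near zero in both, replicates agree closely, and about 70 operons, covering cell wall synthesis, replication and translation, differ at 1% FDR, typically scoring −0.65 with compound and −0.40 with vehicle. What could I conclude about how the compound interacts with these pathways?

Start by undoing the division. A score of −0.65 over six generations is a total log2 change of −3.9, while −0.40 over thirteen is −5.2. These guides therefore fell about fifteenfold with compound and thirty-sevenfold with vehicle. They look more depleted with compound only after normalisation, which assumes that depletion proceeds at a steady rate.

Would it? Very early on, existing protein must be diluted before a knockdown hurts. That lag takes up more of a six-generation experiment, so it should weaken the compound scores. It runs against your result, unless slower growth lets repression take hold in fewer divisions.

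Much later, depletion can flatten, because cells that escape repression come to dominate whatever remains of each strain. Suppose a guide falls at −0.65 per generation in both arms and levels off after eight generations. It would give exactly your two scores without any drug interaction.

Could sequencing depth create that floor? Five million reads give roughly 3,300 per guide, leaving about ninety after vehicle depletion, so running out of reads is unlikely. Close replicates argue against random bottlenecks, but they would reproduce a systematic plateau faithfully. The many guides near zero argue against a global normalisation shift, yet they cannot reveal curvature, since zero divided by either duration is still zero.

Now consider which operons appear. Cell wall synthesis, replication and translation are all essential, and their knockdowns are those most likely to reach a plateau. A broadly sensitising compound could produce this list too, and the FDR cannot distinguish the explanations.

I would conclude that these data do not yet establish an interaction with any of the three pathways. Unequal duration is my leading explanation, although the plateau remains an inference. Before naming partners, repeat the comparison with both arms harvested at six generations, and pursue only operons that still differ. I am confident the present comparison is confounded, and moderately confident most hits will fade.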